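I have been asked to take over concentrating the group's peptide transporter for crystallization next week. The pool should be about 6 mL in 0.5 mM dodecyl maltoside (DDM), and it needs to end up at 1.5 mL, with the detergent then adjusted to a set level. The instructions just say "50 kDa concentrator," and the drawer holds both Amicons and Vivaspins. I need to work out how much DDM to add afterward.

I can't get this from the cutoff, because retention varies with the device and the starting concentration. In buffer alone, this spin would roughly triple my DDM in the cellulose Amicon and leave it unchanged in the polyethersulfone Vivaspin. So I'll take the Vivaspin, provided the transporter stays in it.

I'll spin plain buffer under identical conditions and assay feed and retentate by NMR. Protein brings bound detergent and may alter retention, so I'll also measure one real concentrate. I'll add only enough stock to bring that measured level to the target.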